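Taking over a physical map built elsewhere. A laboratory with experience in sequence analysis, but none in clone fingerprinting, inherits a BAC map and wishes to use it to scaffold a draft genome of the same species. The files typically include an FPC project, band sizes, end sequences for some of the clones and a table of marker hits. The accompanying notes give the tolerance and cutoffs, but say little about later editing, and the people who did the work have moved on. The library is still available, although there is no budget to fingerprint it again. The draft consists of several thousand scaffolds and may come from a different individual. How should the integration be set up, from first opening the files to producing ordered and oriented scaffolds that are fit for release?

Anchor the map through the BAC end sequences, treating its joins as provisional until the sequence supports them.

1. Archive the originals, then reconcile clone names across all files and library plates.

2. Rebuild a copy in FPC at the recorded settings. Joins found only in the inherited version probably reflect later editing and need independent support. Reproducible joins need it too, since false overlaps can survive strict cutoffs and FPC's DQer cleanup.

3. Trim and repeat-mask the ends, align them to the draft and keep unique hits. Start around 97% identity, relaxing this if the individuals are divergent.

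4. Use pairs within single scaffolds to estimate insert sizes and kb per band. Disagreements concentrated by plate suggest tracking errors.

5. Assign scaffolds to contigs using at least two independent clones, preferably three. Orient them by end pairs or well-separated anchors, since local FPC order is approximate.

6. Screen every contig for conflicts and check them against read alignments and genetic markers. Break whichever assembly lacks support, and leave possible structural variants unjoined. Inspect contigs with roughly 20% or more questionable (Q) clones first, as possible chimeras. This warning may not hold in every map, so compare some low-Q contigs and never split on Q alone.

7. Test a few dozen joins by PCR on bridging BACs or with independent long reads. Spend spare funds end-sequencing clones at poorly anchored contig ends.

8. Release FASTA and validated AGP files with estimated gaps, evidence for each join, flagged unknown orientations and all unplaced scaffolds.

If anchors prove too sparse, scaffold with Hi-C when funds allow and use the map as a check.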